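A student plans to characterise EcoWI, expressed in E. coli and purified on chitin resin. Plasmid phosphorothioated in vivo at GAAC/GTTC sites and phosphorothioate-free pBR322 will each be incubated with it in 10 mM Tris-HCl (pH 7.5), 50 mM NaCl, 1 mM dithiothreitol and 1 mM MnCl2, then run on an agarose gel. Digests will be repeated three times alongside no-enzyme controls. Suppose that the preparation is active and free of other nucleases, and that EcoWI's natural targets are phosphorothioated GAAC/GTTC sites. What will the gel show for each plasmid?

The detail that matters is that Mn²⁺ is the only divalent metal in the buffer. Manganese often relaxes the specificity of restriction enzymes, and HNH nucleases such as EcoWI are prone to this. Its sulfur-binding domain favours phosphorothioated sites, but a separate domain does the cutting, and with 1 mM Mn²⁺ that domain can also attack unmodified DNA. A pure preparation offers no protection, because this activity belongs to EcoWI itself.

Both plasmids are therefore likely to be cut. The phosphorothioated plasmid should be digested more readily, giving fragments and a smear, since only a fraction of its sites are modified in vivo and off-target cuts add further variety. The pBR322 should lose its supercoiled band to nicked and linear forms, progressing to a smear with more enzyme or time. The no-enzyme controls will remain intact.

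To demonstrate phosphorothioate dependence, the student should repeat the digests with Mg²⁺ in place of Mn²⁺ and titrate the enzyme, looking for a range in which only the modified plasmid is cleaved.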